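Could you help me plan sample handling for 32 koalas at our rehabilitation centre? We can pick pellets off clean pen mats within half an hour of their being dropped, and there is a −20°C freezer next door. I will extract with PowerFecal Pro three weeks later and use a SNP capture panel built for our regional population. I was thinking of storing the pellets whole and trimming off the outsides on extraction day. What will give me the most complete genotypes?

Do the important work beside the pens. Put each intact pellet into a 5 mL tube holding 800 µL of CD1 lysis buffer, invert it 10 times and lift the pellet out. Freeze the liquid straight away, and extract from that liquid at three weeks.

Expect roughly a sixth of loci to be missing, which approaches tissue quality. Trimming pellets that were frozen whole would leave roughly two thirds missing. Simply freezing them in buffer without shaking still loses about half, so have your staff shake and remove every pellet before its tube goes into the freezer.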